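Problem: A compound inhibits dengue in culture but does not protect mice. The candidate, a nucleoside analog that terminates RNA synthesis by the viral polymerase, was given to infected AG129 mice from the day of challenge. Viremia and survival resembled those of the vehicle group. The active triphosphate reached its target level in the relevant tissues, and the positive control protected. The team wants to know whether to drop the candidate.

Blaming the mouse strain would keep a failed compound alive without good reason. AG129 mice lack type I and II interferon receptors, so they can hide the benefit of a drug that works through the host and needs those signals. For such a drug, you would compare activity in AG129 and wild-type macrophages before deciding. This candidate, however, stops the viral polymerase directly, and chain termination requires no interferon receptor. Read the result in the usual way.

1. Verify that triphosphate levels stayed adequate through the whole dosing interval. This matters most, because a good peak can conceal a poor trough.
2. Compare log10 viremia between groups, and check that the confidence interval excludes the reduction you would consider useful.
3. Compare survival with a log-rank test. A slightly shorter median alone does not show harm.
4. Review weights and clinical signs for toxicity.

If exposure held and a useful effect is excluded, record a no-go for this regimen. The protection given by the positive control shows that the experiment could detect a working drug.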